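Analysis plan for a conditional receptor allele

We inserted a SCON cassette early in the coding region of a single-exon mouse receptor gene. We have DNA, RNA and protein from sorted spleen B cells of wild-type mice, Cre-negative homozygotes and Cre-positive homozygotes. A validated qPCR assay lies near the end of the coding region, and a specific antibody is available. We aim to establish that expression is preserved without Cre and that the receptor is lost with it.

The existing qPCR assay will be our measure of transcript abundance. Distant assays can mislead when an artificial intron splits an internal exon, because its donor can join the next native exon and remove the intervening coding sequence, both before and after Cre. Such designs need an assay at the threatened junction and a site where skipping shifts the frame. Our gene has one exon and offers no downstream native acceptor, so standard validation applies.

1. We will confirm genotype and recombination by genomic PCR across the insertion. Products should exceed wild type by 189 bases before Cre and 55 afterwards.
2. We will treat RNA with DNase and include reactions without reverse transcriptase, since the qPCR primers cannot distinguish cDNA from genomic DNA.
3. We will run RT-PCR across the insertion and sequence the products. Correct splicing should restore the wild-type sequence without Cre, while recombined transcripts should carry the remnant and its stops.
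4. We will subtract reference gene Ct from target Ct for each mouse, then subtract the wild-type mean to obtain ΔΔCt. We will report 100 × 2^(−ΔΔCt) percent of wild type with confidence intervals, treating each animal as one replicate.
5. We will measure receptor protein in all groups. This will be the primary test of knockout, because a premature stop in a single-exon gene often leaves the RNA stable.

We will accept the allele if Cre-negative mice have correctly spliced RNA and approximately normal RNA and protein levels, and recombined cells lack the receptor. Persistent RNA after Cre will not count as failure.

Artificial introns have behaved differently in different genes, so step 3 will verify that ours is removed cleanly. No additional junction assay or change of insertion site is planned.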